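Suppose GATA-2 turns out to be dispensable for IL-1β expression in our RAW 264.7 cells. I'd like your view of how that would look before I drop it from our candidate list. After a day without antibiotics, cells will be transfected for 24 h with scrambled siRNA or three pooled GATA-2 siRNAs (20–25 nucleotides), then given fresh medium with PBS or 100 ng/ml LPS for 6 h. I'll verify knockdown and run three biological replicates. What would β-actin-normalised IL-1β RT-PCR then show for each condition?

From the macrophage's side, the antibiotic-free day is ordinary growth. The first disturbance comes when transfection complexes enter its endosomes, where TLR7 can detect some siRNA sequences. This could induce IL-1β before any LPS arrives. However, duplexes of 20–25 nucleotides are poor triggers for the sensors of long double-stranded RNA, and any early burst of transcription has much of the following day to subside. To obscure the result, that stimulation would have to rival the LPS response or leave the cell largely refractory. A modest rise in baseline is far likelier, against an LPS induction of roughly a hundredfold or more. Sequence-specific stimulation would also show as a difference between the two PBS groups.

Meanwhile, the cell loses GATA-2 mRNA over several hours. Leftover protein could make the factor seem dispensable, but GATA-2 turns over quickly, so protein should follow the message down within the 24 h. Silencing normally lasts for days and will persist through the medium change and stimulation. The planned knockdown check covers this, particularly if it measures protein.

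Fresh medium with PBS then gives the cell little to respond to. With LPS, TLR4 activates NF-κB within minutes, and IL-1β mRNA accumulates and is still abundant at 6 h, while β-actin changes comparatively little. The cell is therefore both depleted and responding when harvested.

If GATA-2 is dispensable, normalised IL-1β will be low or barely detectable in both scrambled plus PBS and GATA-2 siRNA plus PBS. It will be strongly and about equally raised in both LPS groups, giving a knockdown-to-scrambled ratio near one. With substantial knockdown confirmed, that pattern justifies dropping GATA-2 as a requirement for IL-1β mRNA induction under these conditions.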